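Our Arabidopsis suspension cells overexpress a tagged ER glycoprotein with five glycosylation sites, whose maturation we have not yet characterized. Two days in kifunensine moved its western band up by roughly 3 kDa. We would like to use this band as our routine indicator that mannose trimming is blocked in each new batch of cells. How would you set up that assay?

Validate the indicator by deglycosylating it first. Run denatured control and treated extracts together, with and without PNGase F. Confirm complete removal, since plant glycans with core α1,3-fucose resist this enzyme. Only the portion of the gap that digestion eliminates reflects N-glycans.

A 3 kDa increase fits either retained mannose or an uncleaved signal sequence. Overexpressed mammalian EDEM1 can stay shifted without its glycans after lengthy kifunensine exposure, possibly through delayed signal cleavage. Whether your plant protein does likewise is unknown, so adopt the indicator if its digested bands line up.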